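When does a signal belong to the structure it seems to come from? Marine algae grown with selenite retain some on their surfaces after a saline wash. Once the cells are extracted, that coating is reported as part of their contents.

Similarly, a membrane tension probe shows a high-reading rim around a cell's underside, probably because the optical slice catches free membrane curving upward, which reads higher than attached membrane. In both cases, an unresolved neighbour appears to enlarge the quantity sought.

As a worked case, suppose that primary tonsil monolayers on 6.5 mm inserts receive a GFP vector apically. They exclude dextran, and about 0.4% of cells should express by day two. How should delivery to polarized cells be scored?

The neighbour here, corresponding to the coating or the curved membrane, is any unpolarized cell lying on the sealed sheet. Such cells meet the dose first and may display receptors that polarized cells keep underneath. Counting the uppermost layer could therefore suggest apical entry where none occurs.

Stain nuclei, ZO-1 and E-cadherin, and collect confocal stacks at intervals of 1 µm or less. Using XZ and YZ views, divide the positives sharing the junctional belt by all integrated cells, and report overlying positives separately. Unlike a surface coating, however, these may have started inside, since epithelia can expel infected cells. Before labelling them artifacts, examine unexposed inserts, earlier time points and apical washes.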